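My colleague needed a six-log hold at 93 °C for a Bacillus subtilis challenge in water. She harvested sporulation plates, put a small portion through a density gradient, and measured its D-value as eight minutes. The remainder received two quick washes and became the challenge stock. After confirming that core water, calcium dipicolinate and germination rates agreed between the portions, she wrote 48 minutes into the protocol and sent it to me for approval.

Remeasure the kill time on the twice-washed stock before approving any hold. Crude spores die more slowly in wet heat than their gradient-purified counterparts, especially when grown on plates. Her three checks offer no reassurance, because purification can lower resistance without changing any of them. There is no established correction factor. She should plate timed samples of the challenge stock at 93 °C and read off where survival has fallen six logs, since the curve may bend. She should then add heating lag and a batch allowance, and confirm with that stock at the coldest point.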